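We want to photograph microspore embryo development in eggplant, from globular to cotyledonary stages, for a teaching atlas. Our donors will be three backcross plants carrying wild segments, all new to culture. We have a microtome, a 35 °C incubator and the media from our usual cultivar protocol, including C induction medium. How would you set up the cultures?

The convenient choice would be to hand new material a recipe developed for something else. A default serves best whatever resembles its original subjects, and can make perfectly capable outsiders look inert. In mass spectrometry, some highly charged peptides give their best fragments at about half the default collision energy, probably because a loosely held proton makes them easy to break.

Your backcross plants may be such outsiders. On C medium, with its 2,4-D and kinetin, some genotypes form only callus even from correctly staged anthers. You could spend two months sectioning and have no embryos to show.

Such genotypes can produce embryos directly on another medium, for reasons still unknown. Start with 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. The evidence covers only one family, so plate C alongside, with three replicates of 15 anthers per donor on each. Use anthers rich in vacuolate microspores, and give them eight dark days at 35 °C before moving to 25 °C in diffuse light and subculturing every 15 days on your usual R regeneration medium. Begin fixing samples by day four, look for cotyledonary embryos at about a month, and collect the full series on whichever medium yields embryos.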